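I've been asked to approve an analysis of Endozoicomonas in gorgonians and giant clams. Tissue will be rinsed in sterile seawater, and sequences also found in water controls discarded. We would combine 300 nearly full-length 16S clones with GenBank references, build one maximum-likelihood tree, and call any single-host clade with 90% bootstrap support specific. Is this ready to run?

Seawater carryover would be most people's objection, but the rinses and controls cover that.

What bothers me is that we treat a gene sequence as an organism, although each cell has several copies of the gene. When copies differ enough, like versions group together across strains. The bootstrap can endorse this, because the differences are real. So our “clam clade” might be just the version we happened to clone more often from clams, or a true clam lineage might be broken into pieces. I can't tell which in advance.

It isn't ready. Endozoicomonas can have divergent 16S paralogs, and I should allow for about a third of sequences falling outside the main type. I'll align everything with individual copies from complete genomes, find the recurring blocks that distinguish copies within strains, and classify both our clones and the GenBank entries. I'll set ambiguous sequences aside, tally losses by host, and realign one type at a time.

The single tree has to go too, since methods can conflict on around two-thirds of splits even after filtering. I'll add parsimony and Bayesian trees, and call a clade host-specific only if it survives their strict consensus with the likelihood tree.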